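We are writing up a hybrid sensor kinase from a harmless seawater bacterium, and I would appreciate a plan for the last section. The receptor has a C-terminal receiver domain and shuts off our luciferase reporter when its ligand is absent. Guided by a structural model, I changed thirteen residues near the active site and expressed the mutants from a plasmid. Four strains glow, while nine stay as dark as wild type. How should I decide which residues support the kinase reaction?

A dark culture arises when the receptor sends enough phosphate down the pathway to shut off the promoter. Beyond that point, extra activity changes nothing. A healthy kinase and a severely impaired one can therefore produce equally dark cultures, and your nine may include both. Replication and Western blots cannot separate them, so the central experiment is direct measurement of autophosphorylation.

1. Keep your ligand-free readings, with wild-type and empty-vector controls, and verify that the four glowing strains make receptor.

2. Replace the receiver's accepting aspartate with alanine in the reference and all variants, so that phosphate cannot pass to it. Purify them, beginning with the nine. Include a negative control with alanine at the accepting histidine.

3. Follow the reference with [γ-32P]ATP and select times when labeling rises linearly. Long incubations can conceal slow enzymes too.

4. Label equal amounts of every protein at those times, in at least three experiments. Resolve them by SDS-PAGE, measuring label by autoradiography and loading by Coomassie.

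5. Fit background-subtracted label per protein against time. Relative activity is the variant slope divided by the reference slope.

6. Choose a cutoff outside the variation among reference preparations. One half is a reasonable, arbitrary opening choice. Withhold judgment when a confidence interval includes it.

Report both assays together. Reduced activity makes a residue important whether its strain stays dark or glows with receptor present. Dark strains with normal activity identify residues that are unimportant under these conditions. Glowing strains with normal activity need tests of phosphotransfer, phosphatase activity and localization.

Examine weak variants for aggregation by size-exclusion chromatography. If one represses in cells but shows no labeling, question the preparation or the assay's sensitivity.

Lower expression might expose hidden defects, but that remedy is unproven. Try it on a variant you know is weak before relying on it.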